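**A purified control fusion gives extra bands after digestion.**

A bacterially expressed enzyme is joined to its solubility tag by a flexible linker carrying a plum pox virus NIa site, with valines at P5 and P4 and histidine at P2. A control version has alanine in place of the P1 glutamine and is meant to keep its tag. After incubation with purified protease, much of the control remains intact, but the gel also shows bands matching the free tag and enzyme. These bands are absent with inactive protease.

**The substitution has probably created a neighboring site.** NIa favors valine at P4 and a small residue at P1′, and sometimes accepts a P1 other than glutamine. One residue upstream, your P5 valine becomes P4, histidine becomes P1, and the introduced alanine becomes P1′. The products would look normal because a gel cannot resolve a one-residue difference.

To fix the control, write out the mutant from P8 to P3′ and slide the cut one or two residues each way. Flag every register with valine at P4 and alanine, serine, glycine or threonine at P1′. Since the upstream register fits here, change both P2 and P1 to alanine, then scan the new design too.

Digest wild-type, single and double versions side by side with active and inactive protease, and detect tags at both ends. Accept the control only if fragments are absent, since intact protein can survive partial digestion.

This remedy rests on one protein in leaves and is unconfirmed for the plum pox enzyme, so your digest must decide. The shifted cut is inferred, and terminal sequencing or mass spectrometry can check it.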